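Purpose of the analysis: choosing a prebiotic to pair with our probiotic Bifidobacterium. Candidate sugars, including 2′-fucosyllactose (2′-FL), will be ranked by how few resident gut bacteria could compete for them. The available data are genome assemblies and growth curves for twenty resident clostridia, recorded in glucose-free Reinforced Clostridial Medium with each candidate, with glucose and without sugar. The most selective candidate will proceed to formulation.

Growth curves reflect the broth as well as the organism. Clostridia that respond to glucose but seemingly ignore 2′-FL in this broth may consume it in yeast-Casitone medium, so our data could exaggerate selectivity. Evidence for other sugars is lacking, so we will check each.

Before ranking, we will repeat negatives in both media and assay remaining sugar at 48 hours. Depletion with growth or fermentation above no-sugar controls identifies a potential competitor. For unresolved 2′-FL negatives, a GH95 fucosidase gene will prompt further media if we also find predicted secretion or a fucosyllactose transporter.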